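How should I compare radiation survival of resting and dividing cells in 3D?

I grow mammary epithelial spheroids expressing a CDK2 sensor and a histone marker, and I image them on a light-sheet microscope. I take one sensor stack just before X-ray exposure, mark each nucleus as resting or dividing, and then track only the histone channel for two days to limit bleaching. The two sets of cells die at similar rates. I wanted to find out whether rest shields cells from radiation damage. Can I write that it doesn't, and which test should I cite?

Best answer: You can't conclude that yet. Turn the sensor channel back on, because many of your "dividing" cells may have spent most of those two days resting.

DNA damage often pushes cycling cells into quiescence, where they tend to fare better. Their group's survival is then a blend, f × S(switched) + (1 − f) × S(kept cycling), with f the fraction that switched. If switchers do as well as resting cells and f is 0.9, a real 40-point advantage shows up as four points. Your stack only tests whether starting state predicts death.

Repeat the experiment with stacks about every 12 minutes, covering 16–24 hours before exposure and 48 afterward. Extract cytoplasmic-to-nuclear ratios, daughters included. Then give each cell present at exposure, together with its offspring, one of three labels: low from the start, switched later, or active throughout.

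For switching, try a ratio under 0.6 without mitosis, or daughters holding at 0.5 or less from three hours after anaphase. Tune those values on unirradiated spheroids, and settle in advance what to do when sisters disagree.

Call death when a nucleus condenses without dividing, and close a family when its last cell dies. Draw a Kaplan–Meier curve per label, and show label frequencies at each dose next to your original comparison.

Two things can mislead you. Big families are harder to extinguish, so rerun the analysis giving each daughter half her mother's weight. Also, a cell must survive long enough to switch, which flatters switchers. Pick a time when most switching is over, label the cells still alive, and count deaths from there. A dip right before death doesn't count as switching.

Finally, irradiate and mock-treat wild-type and p21-null spheroids, checking that the nulls lack resting cells. Protection predicts excess radiation deaths in the nulls, though p21's other roles prevent proof.

This approach rests on short recordings of one epithelial line and says nothing about regrowth. See how much switching your spheroids show. If there is hardly any, two labels will do.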